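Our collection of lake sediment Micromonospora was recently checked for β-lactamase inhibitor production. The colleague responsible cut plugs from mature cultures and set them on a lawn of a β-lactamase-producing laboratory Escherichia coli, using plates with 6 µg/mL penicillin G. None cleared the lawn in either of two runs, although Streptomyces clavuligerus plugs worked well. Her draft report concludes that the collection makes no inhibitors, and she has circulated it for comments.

The conclusion goes beyond what these plates can show. A modest producer may disable only some of the β-lactamase, and the remainder can probably cope with a small penicillin dose. At a higher dose, that same partial inhibition can stop growth. Success with S. clavuligerus establishes only that abundant inhibitor is detectable.

The essential repair is to compare 0, 6 and about 60 µg/mL penicillin G. That upper figure rests on limited evidence with Streptomyces and a Klebsiella indicator, so she must establish her own. She should seed her E. coli into a series of concentrations extending below and above 60 and choose the highest that supports even growth. She can then test plugs of several ages on all three plates, including sterile plugs and, if available, a weak producer.

Any penicillin-dependent zone, even one confined to the top dose, deserves a nitrocefin test of a methanol extract. Clearing without penicillin signals an antibiotic. For cultures that stay blank, the report should say "not detected" and specify the medium, ages and concentrations.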